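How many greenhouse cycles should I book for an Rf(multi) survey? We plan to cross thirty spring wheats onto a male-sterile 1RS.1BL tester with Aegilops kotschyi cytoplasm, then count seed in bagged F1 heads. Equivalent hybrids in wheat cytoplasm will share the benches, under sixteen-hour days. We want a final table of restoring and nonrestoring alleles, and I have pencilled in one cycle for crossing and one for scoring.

Most people would worry about greenhouse stress spoiling the pollen, but your wheat-cytoplasm hybrids will reveal any general problem on those benches.

What affects your booking is that a negative verdict on one gene would rest on a single genetic combination. A trait can fail to appear even when the gene for it is sound, since the rest of the organism also has a say. Adding replicates only repeats that combination.

In your survey, a sterile F1 beside a fertile control implicates the cytoplasm, but cannot place the fault on the candidate's 1BS. Stopping after two cycles could therefore put good restorers in the nonrestoring column.

In this system, near-sterility in the F1 does not establish that Rf(multi) is weak or missing. Some wheats go from almost no seed to the usual 2 seeds per spikelet in the first backcross, still with one copy. This is known from only a few accessions, and is unexplained.

Book three cycles, with an option on more. In the second, have the 1RS.1BL maintainer flowering alongside, and use it to pollinate spare heads of any F1 that sheds poorly. In the third, genotype the progeny and keep the 1B + 1RS.1BL plants, sowing twice as many as you need. Bag and score each beside a known single-dose restorer, the sterile tester and wheat-cytoplasm controls. Enter families that match the single-dose control as restoring. Any that stay sterile need further backcrosses and a second tester before you enter them as nonrestoring.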